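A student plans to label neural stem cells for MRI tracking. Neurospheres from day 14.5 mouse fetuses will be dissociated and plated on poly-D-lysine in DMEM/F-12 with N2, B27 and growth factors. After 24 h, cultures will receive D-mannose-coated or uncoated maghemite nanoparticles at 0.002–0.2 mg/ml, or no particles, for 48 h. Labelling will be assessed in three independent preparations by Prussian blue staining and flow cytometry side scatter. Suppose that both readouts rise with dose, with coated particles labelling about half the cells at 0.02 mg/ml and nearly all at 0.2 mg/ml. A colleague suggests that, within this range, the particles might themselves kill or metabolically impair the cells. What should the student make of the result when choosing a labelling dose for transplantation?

Prussian blue stains ferric iron, and side scatter rises as cells become more granular. Both report particles in or on a cell, and neither shows that the cell is healthy. A dying cell can stain strongly and scatter more light, while dead cells that detach are washed away before counting. Nearly complete labelling could therefore mean nearly all of the survivors.

The colleague's concern is realistic at these doses. Maghemite is about 70% iron, so 0.2 mg/ml supplies roughly 140 µg of iron per ml, well above the few tens commonly used for labelling. The exposure lasts two days, in sensitive primary cells without serum, and particles can settle onto the monolayer. Iron released in lysosomes can promote oxidative and mitochondrial damage. Mannose coating and the antioxidants in B27 cannot be assumed to prevent this, especially if the coating increases uptake. Any harm would probably rise with dose, just as labelling does.

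The result shows dose-dependent labelling, but it does not justify choosing 0.2 mg/ml for transplantation. The student should compare each dose with untreated cells for absolute live-cell yield, death including floating cells, and metabolic activity, using particle-only blanks to check optical interference. Sphere formation and differentiation should then be checked after washout. Intermediate doses, such as 0.05 and 0.1 mg/ml, are worth including. The right dose is the lowest that gives adequate MRI contrast with preserved function, even if some cells remain unlabelled.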